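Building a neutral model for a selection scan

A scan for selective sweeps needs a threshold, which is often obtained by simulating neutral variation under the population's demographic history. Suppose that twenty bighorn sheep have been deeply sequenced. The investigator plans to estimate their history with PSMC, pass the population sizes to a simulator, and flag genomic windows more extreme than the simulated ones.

One genome carries little information about recent population size, so estimates there are sensitive to interval boundaries. Splitting the first interval may abolish a false peak or introduce one, depending on the individual, and simulations inherit the error. Before simulating, therefore, analyze each sheep under the unsplit `"4+25*2+4+6"` as well as `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Carry forward, for each animal, the curve in which single intervals protrude least above their neighbors, preserving broader rises. Treat spikes common to all three as unresolved. Because smoothness does not guarantee truth, check the younger history with SMC++.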